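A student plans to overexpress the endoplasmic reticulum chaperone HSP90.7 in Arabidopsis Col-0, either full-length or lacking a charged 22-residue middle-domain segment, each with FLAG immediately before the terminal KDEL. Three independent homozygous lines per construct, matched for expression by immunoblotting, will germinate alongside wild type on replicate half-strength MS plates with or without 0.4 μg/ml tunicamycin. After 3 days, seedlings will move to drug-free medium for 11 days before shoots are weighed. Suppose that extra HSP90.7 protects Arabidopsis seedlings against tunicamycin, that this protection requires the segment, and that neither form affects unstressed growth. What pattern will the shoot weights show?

The first thing to check is whether the pulse can injure seedlings while still allowing recovery. Tunicamycin at 0.4 μg/ml is roughly 0.5 μM, enough to stress Arabidopsis substantially. A 25 ml plate holds 10 μg against only milligrams of tissue, so depletion is unlikely. Germination takes roughly one to two days, leaving a day or two of direct exposure. Continuous treatment could arrest every genotype, but this short pulse should allow partial recovery. Microlitres carried over at transfer are diluted thousands of times, and 11 days allows several doublings in mass. With a rough doubling time of two to three days, resuming growth two days earlier would give a 1.5- to 2-fold advantage.

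The tag could matter if it disrupted ER retention or chaperone activity. However, the retrieval receptor reads the extreme C-terminal KDEL, which remains free, and eight extra residues on the tail are unlikely to disturb the folded domains. Both constructs carry the same tag at matched expression, so it shouldn't create a difference between them.

Without tunicamycin, you should therefore see similar shoot weights in all genotypes. After tunicamycin, all will probably weigh less than their untreated counterparts, but the three full-length lines will be heavier than wild type and retain the largest fraction of their untreated weight. The deletion lines will lack that advantage and should sit near wild type, since they still have endogenous HSP90.7. They would fall below it only if the shortened protein also interfered with the native chaperone, which your suppositions don't require.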